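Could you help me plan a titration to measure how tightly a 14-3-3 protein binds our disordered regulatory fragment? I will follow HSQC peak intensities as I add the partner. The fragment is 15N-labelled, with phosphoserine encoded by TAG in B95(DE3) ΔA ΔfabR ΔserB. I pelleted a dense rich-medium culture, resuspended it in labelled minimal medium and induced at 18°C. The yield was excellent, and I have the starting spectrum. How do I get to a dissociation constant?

Check the fragment by Phos-tag and mass spectrometry first. Without release factor 1, your protocol allows amber misreading that can leave just a tenth phosphorylated despite excellent yield, making any fitted affinity misleading.

If phosphate is scarce, remake it. Seed complete 15N medium directly at 1:100, induce the unconcentrated culture at OD600 0.6–0.8 and keep it at 37°C, or as low as 25°C if solubility demands. Around 80–90% phosphorylation is plausible at 37°C, though unproven for your site. Measure it again, then fit the titration using the actual phosphofragment concentration.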